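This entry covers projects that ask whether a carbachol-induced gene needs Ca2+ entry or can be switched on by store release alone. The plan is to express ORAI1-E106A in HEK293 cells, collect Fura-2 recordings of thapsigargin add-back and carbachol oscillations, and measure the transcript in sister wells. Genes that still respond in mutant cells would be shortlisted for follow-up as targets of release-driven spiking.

The shortlist depends on the mutant blocking entry during oscillations, which a flat add-back cannot establish. In HEK293 cells, ORAI pore mutants essentially erase the add-back but only partly inhibit spiking. The likely reason is influx below Fura-2's detection limit. A gene that needs entry could therefore end up on your list. Do the following before harvesting RNA.

1. Stimulate with 10 µM carbachol in 2 mM Ca2+. Most controls must oscillate for a loss of spiking to be readable.
2. Image controls and confirmed mutant-expressing cells for 15 minutes, each with and without 5 µM Gd3+. This is the essential comparison, because it shows what zero entry looks like in the oscillation assay. ORAI1/2/3 triple knockout also causes rundown and can serve as the reference.
3. Avoid substitutes. At 1 mM, Gd3+ also blocks Ca2+ extrusion and sustains spikes without entry. ORAI1 knockout alone leaves ORAI2 and ORAI3.
4. Verify an initial spike in every group and rundown in Gd3+-treated controls. These show that the cells respond and the reference works. Troubleshoot if either is missing.
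5. Compare late spiking. If Gd3+ lowers it in mutant cells, record partial block, because entry was still contributing. This does not identify the route of entry. If mutant cells run down like Gd3+-treated controls and Gd3+ has no further effect, record functionally complete block under these conditions.
6. Repeat whenever the cells, agonist, dose or expression level change. Persistence is established in HEK293 cells for about 15 minutes at the concentrations above, whereas ORAI1-E106Q largely stops carbachol oscillations in HSG salivary cells.

Use the mutant as your blocked condition only if it matches the zero-entry reference. Otherwise, build the shortlist from cells treated with 5 µM Gd3+ or from the triple knockout.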